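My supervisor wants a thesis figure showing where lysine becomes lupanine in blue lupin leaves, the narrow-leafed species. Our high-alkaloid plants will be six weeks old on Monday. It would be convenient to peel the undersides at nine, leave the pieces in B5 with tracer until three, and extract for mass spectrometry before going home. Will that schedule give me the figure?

By three, those peels would have lost nearly all their alkaloids, and missing label wouldn't tell me they had made none. Another medium might work, since the explanation is still open, but I won't build the figure on that hope.

The important change is to move peeling to the end. Tracer goes up the petiole, and I'll separate and instantly freeze the layers at each harvest, including 10, 18 and 24 hours. To address import from neighboring cells, I also need pathway transcripts and mass spectrometry images. I'm booking Tuesday as well.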